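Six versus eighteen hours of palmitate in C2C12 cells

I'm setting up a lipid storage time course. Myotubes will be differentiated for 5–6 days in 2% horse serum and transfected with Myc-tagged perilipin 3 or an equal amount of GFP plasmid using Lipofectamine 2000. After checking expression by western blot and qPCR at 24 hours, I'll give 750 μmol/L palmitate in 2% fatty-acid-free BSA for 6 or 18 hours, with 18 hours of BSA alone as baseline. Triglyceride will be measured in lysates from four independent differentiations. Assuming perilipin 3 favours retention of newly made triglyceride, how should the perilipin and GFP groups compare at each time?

Stored triglyceride reflects the balance between esterification and breakdown. With BSA alone, the myotubes have little fatty acid to esterify, so extra perilipin 3 has little new lipid to protect. Adding 750 μmol/L palmitate to 2% BSA, which is about 0.3 mmol/L albumin, gives roughly 2.5 fatty acids per albumin and a substantial supply for storage. Both groups should make triglyceride, and if perilipin 3 slows its loss, the extra amount retained should build up with time.

Could unequal survival create or hide that difference? Lipofectamine can injure cells, and this much palmitate can cause some stress by 18 hours, but both groups receive the same reagent, DNA amount and fatty acid. One construct would have to kill appreciably more cells than the other, and there is no particular reason to expect that from about two days of GFP or perilipin 3 expression. Expressing triglyceride per milligram of lysate protein, as is usual, also accounts for modest differences in the amount of cell material. Survival is therefore unlikely to change the direction of the comparison.

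The size of the effect cannot be predicted closely, because it depends on how many myotubes express the construct and how quickly their triglyceride turns over. Compare the groups within each differentiation, treating the four differentiations as your replicates.

With BSA alone, expect low and similar triglyceride in both groups, perhaps slightly higher with perilipin 3. At 6 hours, both should be above baseline, with the perilipin group modestly ahead, although that gap may be too small to resolve with four replicates. At 18 hours, the perilipin group should contain more triglyceride than the GFP group, and the absolute difference should be at its largest.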